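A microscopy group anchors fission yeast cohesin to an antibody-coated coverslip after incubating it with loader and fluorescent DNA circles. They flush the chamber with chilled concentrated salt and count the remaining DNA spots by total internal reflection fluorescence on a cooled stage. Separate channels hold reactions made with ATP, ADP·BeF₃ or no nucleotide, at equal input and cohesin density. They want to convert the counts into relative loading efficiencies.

A circle stays whenever protein encloses it, either in loaded cohesin (L) or in the loader–Smc3 channel that precedes hydrolysis (G). With background B, the cold count is therefore L + G + B. Linearization removes both L and G, leaving them unresolved.

An hour at 32°C in nucleotide-free 500–750 mM NaCl drives G toward zero while largely preserving L. After that treatment and a flush, L ≈ warm count − warm no-nucleotide count. Compare channels using this value.

These conditions come from bead assays, so verify the timing and that cohesin stays anchored.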